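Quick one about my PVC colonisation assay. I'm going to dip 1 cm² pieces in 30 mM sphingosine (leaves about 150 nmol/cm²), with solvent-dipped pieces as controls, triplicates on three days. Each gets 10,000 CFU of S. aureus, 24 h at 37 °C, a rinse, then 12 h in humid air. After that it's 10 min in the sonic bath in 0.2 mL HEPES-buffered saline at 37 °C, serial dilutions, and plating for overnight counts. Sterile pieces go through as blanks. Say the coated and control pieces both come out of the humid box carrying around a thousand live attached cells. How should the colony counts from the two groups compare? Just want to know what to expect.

The number that stands out is 150 nmol going into only 0.2 mL. If it all came off, that would be roughly 750 µM sphingosine, and low to tens of micromolar can kill S. aureus in plain buffer. Some will be lost during incubation and rinsing, but it is poorly soluble, so much should remain for sonication to disperse. Releasing just a few percent would be enough, with ten warm minutes to act and no protein to bind it. Diluting afterwards won't revive those cells.

So expect the coated pieces to give far fewer colonies, possibly none, despite carrying the same live load. Controls should yield up to about 5,000 CFU/mL, depending on recovery. That gap would look like surface killing, and sterile blanks won't expose it.

Recover both groups in a larger volume with a neutraliser such as albumin or lecithin with Tween 80, and collect the cells on a filter. Validate that by adding about 1,000 CFU to tubes holding uninoculated coated or control pieces just before sonication, and checking that the counts match.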